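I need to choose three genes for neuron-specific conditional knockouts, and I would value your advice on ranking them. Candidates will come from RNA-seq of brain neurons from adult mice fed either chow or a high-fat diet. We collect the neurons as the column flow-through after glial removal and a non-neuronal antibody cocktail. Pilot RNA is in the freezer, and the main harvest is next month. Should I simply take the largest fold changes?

Large changes could reflect contaminating cells, so establish purity before ranking. The cocktail can achieve at least 90% purity but may leave endothelium or oligodendrocytes. Assay your pilot for Cldn5, Pecam1 and Olig2 against Map2. For persistent endothelium, include about 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, try anti-O4 depletion before the cocktail. Success varies among laboratories, so confirm either fix on a split sample. Measure yield as well, expecting anywhere from roughly 24,000 to over 450,000 cells, and use low-input libraries throughout if RNA is scarce.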